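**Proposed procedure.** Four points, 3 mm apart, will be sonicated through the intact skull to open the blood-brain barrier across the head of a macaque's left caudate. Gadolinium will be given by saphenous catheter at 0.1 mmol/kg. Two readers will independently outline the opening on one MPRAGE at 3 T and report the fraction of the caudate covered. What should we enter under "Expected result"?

**Reviewer's comments.** Both readers will be judging the edge of a weak signal on an image with large built-in contrasts. Under those conditions, observers tend to keep the strongest parts and lose the margins. They can agree closely because they miss the same things.

The weak signal here is leaked gadolinium, possibly broken into patches by the skull's distortion of the beam. MPRAGE may let those patches merge with neighbouring tissue. Expect coverage to err low, which could make successful points look like failures. Moving to FLASH would address only the background, since gadolinium in vessels would remain bright and could be counted as coverage.

A sequence that also removes signal from flowing blood is better suited to the task. It may reveal separate foci, but the gain is unquantified and findings are inconsistent between laboratories, so don't promise a percentage.

1. Acquire the MPRAGE before injection and use it to define the caudate.
2. Outline leakage on post-contrast T1-SPACE (3D variable-flip-angle turbo spin echo), using TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels.
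3. Have both readers follow the beam path, including the putamen, in three planes.
4. Require dark large vessels and no matching foci on the right.
5. Check the benefit in initial sessions against a post-contrast gradient echo scan, swapping the order each time.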